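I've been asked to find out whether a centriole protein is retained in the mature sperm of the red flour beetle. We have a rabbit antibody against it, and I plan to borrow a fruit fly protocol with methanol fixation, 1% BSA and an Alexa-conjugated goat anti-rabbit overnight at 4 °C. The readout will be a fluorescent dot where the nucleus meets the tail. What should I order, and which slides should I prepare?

I should order an alpaca VHH or chicken IgY anti-rabbit secondary and check its background on mature beetle sperm. My reason comes from *Drosophila melanogaster*, where most fluorescent goat and donkey IgG secondaries label the centriolar region of mature sperm with no primary present. That is exactly the dot I would be scoring. VHH and IgY conjugates avoid this background in the fly. Whether beetles share the problem isn't established, so my own slides must guide me.

I'll prepare mature sperm with the new secondary alone, with the goat secondary alone, and with no antibody, then image all three identically. A dot that appears with a secondary and is missing from the antibody-free slide comes from that secondary. Younger testis cells won't do as substitutes, because in flies a conjugate can leave spermatocyte and early spermatid centrioles dark and still mark mature sperm.

The rabbit antibody needs separate validation, for which I'll include matched nonimmune IgG. I'll then do the localization with a secondary that leaves mature beetle sperm blank.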